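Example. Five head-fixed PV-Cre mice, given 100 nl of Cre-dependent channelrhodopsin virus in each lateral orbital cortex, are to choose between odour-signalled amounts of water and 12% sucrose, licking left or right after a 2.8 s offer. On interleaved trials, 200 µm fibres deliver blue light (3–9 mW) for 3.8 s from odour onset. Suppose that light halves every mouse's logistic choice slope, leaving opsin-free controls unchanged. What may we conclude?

Let's start with what halving the slope means: a mouse needs twice the difference in log offer value to choose with the same consistency. The unchanged opsin-free controls make heating or visible light poor explanations.

Could we be disturbing licking? Motor cortex lies above orbital cortex, and our light continues for a second into the response period. But we injected only 100 nl, parvalbumin cells inhibit mainly locally, and the fibres send most of their light downwards. We would need substantial expression and illumination in motor cortex, enough to misdirect a sizeable share of licks in all five mice. Merely slowing the tongue would not halve the slope. That makes a motor explanation unlikely, and histology, lick latencies and omissions offer straightforward checks.

We may conclude that activating parvalbumin interneurons in lateral orbital cortex, and so presumably suppressing its output, makes choices markedly more variable. Normal activity there contributes causally to consistent choice between these rewards. The slope alone does not tell us whether we disturbed retrieving the odours' values or comparing them, nor does it show a changed preference for sucrose, which we would read from the indifference point.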